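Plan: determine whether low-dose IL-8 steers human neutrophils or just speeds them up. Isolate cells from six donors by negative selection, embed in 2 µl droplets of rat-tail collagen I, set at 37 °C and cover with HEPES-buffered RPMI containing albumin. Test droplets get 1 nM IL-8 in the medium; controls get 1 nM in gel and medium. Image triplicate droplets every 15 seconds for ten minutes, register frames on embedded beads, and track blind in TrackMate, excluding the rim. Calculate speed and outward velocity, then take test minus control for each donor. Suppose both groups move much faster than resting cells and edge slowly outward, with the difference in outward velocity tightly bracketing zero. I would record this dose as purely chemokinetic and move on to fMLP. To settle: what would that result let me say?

Our subtraction tests steering only if test cells experience a useful gradient and control cells do not, so let's follow the IL-8.

A 2 µl droplet is roughly a millimetre in radius. With a diffusion coefficient of roughly 150 square micrometres per second, the main filling time is around ten minutes, and shorter if the droplet is flat. A gradient could exist during a promptly started movie, but it fades, and much of it may point upward where our tracking misses it. Excluding the rim also removes cells seeing the strongest early gradient. Faster movement suggests IL-8 has arrived, without showing that a slope remains.

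Now consider the control. Neutrophils bind, internalize and degrade IL-8, and our droplet starts with only about a billion molecules. A few thousand cells, each carrying tens of thousands of receptors, could remove an appreciable share, including while the gel sets. The surrounding medium then resupplies it from outside, creating an outward gradient in the supposedly uniform condition. How large that becomes depends on cell density, which we have not specified. Both groups could thus be steering up similar gradients, and subtraction would erase the response. Their shared outward movement fits this, although it could also reflect random spreading or oxygen gradients.

Stage drift is an unlikely explanation because we register on embedded beads. Fifteen-second frames are adequate for neutrophil tracking, and albumin limits IL-8 loss to plastic. A tight interval addresses noise, but cannot show that the two exposures differed.

We could say that 1 nM IL-8 increases speed and that these two ways of delivering it give similar outward movement. I am quite confident that calling it purely chemokinetic risks a false negative. Before moving to fMLP, I would make one change: repeat the comparison with sparsely seeded cells in a chamber that maintains a horizontal gradient, verified with a similarly sized fluorescent tracer, against uniform IL-8.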